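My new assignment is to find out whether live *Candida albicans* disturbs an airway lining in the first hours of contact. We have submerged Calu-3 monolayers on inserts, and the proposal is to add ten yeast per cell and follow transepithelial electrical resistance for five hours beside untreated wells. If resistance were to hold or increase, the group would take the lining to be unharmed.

I wouldn't trust that reading alone. On Caco-2 cells, live yeast boost resistance for some six hours, even while this dose is opening junctions. That isn't established for airway cells, but dye is cheap. I'll add 1 mg/mL Lucifer Yellow apically, follow basal fluorescence for at least seven hours, and stain ZO-1 at two hours, since leakage can lag behind injury. If I see gaps or more dye crossing than in untreated wells, I'll report damage whatever the meter says. If both match the controls, I'll report no detectable early damage.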